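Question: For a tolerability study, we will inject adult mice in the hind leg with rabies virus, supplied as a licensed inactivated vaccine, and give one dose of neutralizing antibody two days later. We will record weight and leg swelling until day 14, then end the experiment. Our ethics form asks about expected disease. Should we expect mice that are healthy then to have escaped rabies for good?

Best answer: A brief watch after a treatment that wears off can miss anything able to resume multiplying later. With live challenge, one dose may only delay rabies, even in normal mice that scan clear and outlast controls. Virus can surge two to three weeks after dosing, and deaths can fall beyond the second month. Results differ by lab, and earlier dosing is usually, though perhaps not always, better, so in that work you would verify each dosing time with months of observation.

Relapse needs replicating virus, however, and an inactivated vaccine contains none. As your antibody decays, there is no infection for it to release. Enter no expected rabies cases, early or late, and finish your weight and swelling measurements on day 14.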